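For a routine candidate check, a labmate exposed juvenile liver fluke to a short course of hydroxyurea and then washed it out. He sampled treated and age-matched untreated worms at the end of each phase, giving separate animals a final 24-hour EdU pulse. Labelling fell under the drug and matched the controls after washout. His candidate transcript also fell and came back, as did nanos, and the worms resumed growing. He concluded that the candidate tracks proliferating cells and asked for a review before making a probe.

His reading is sound, and he should make the probe. A rebound criterion misleads when treatment leaves proliferation suppressed after the drug has gone. That can happen in juvenile fluke after seven days at 25 mM, when worms enlarge again within three days despite having few EdU-positive nuclei. A true neoblast transcript would then be expected to stay low.

Here, pulse labelling returned to the control level. A final pulse reports current DNA synthesis, so he has direct evidence that proliferation restarted under his conditions. A transcript belonging to those cells ought to come back, and his did so alongside nanos.

He can therefore use the ordinary analysis. He should divide treated expression by age-matched untreated expression at each time point, confirm across replicates that the ratio drops below one and then moves back towards one, and plot it beside the EdU and nanos ratios. He needs no further dose pilot. The planned in situ work is the right next step, since co-localisation will test whether the transcript is specific to the proliferating cells.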